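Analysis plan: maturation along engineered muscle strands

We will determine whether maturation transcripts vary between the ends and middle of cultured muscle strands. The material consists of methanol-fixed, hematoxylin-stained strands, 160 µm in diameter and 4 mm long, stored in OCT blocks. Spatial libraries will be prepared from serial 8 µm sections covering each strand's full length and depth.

Strands will be re-embedded before sectioning, because block alignment cannot remove internal tilt, and slightly over 2° would eliminate all full-length profiles. An OCT base will be faced on the chuck, with head angle and chuck rotation preserved thereafter. Each strand will be cleaned of old medium while cold, placed in continuous contact with the base, covered with chilled OCT and frozen immediately. A series will count as level if both ends appear within a few sections. As support for RNA preservation is limited, spare strands will be checked with and without re-embedding.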